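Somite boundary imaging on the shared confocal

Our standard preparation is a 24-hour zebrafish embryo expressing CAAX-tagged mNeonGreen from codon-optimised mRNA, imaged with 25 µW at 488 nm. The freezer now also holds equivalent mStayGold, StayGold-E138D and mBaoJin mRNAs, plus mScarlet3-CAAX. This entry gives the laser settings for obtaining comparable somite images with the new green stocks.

1. Try 25 µW for mStayGold, which equals mNeonGreen here, and 50 µW for E138D, which is half as bright. Expect mBaoJin to need over 25 µW, as it is dimmer too.
2. Ignore savings predicted from purified protein, because even discounted predictions can leave embryos twofold underexposed.
3. Verify these single-microscope estimates by co-injecting mScarlet3-CAAX, which corrects for dose. At fixed settings, divide the candidate's mean background-subtracted green/red ratio by mNeonGreen's, then divide 25 µW by the result.
4. Use that power confidently, because slower bleaching is the benefit of all three.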